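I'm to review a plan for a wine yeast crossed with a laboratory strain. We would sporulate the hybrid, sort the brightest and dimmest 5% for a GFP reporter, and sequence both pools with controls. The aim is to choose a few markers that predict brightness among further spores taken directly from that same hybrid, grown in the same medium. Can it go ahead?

Each marker speaks for many variants at once, and contrary effects shrink when totalled. After one meiosis, a brightening allele and a dimming neighbour could both go unseen. That is probably why unselected intercrossing can reveal more loci. Results are mixed between laboratories, so for a gene census I would check it in our cross.

But what will these markers predict? The later spores also come from one meiosis of this hybrid, with the same linkage. A pair that cancels in our pools will cancel equally in them. The net effect around each marker is exactly the quantity we need, whatever lies beneath it.

I'll approve the plan as written and choose markers from the strongest peaks.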